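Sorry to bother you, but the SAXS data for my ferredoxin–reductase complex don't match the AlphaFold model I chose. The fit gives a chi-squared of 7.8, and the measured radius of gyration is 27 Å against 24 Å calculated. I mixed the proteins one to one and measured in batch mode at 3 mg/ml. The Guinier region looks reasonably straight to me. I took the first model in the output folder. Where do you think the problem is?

I suspect the model choice first, because the first file in the folder isn't necessarily the best ranked, and ferredoxin can be placed quite differently between predictions. Check the ranking, ipTM and interchain PAE, then fit every model with CRYSOL or FoXS. Make sure they include all tags and tails in your constructs, since missing residues lower the calculated Rg, and add the cofactors. Compare using the Rg that includes the hydration layer, as bare coordinates can account for 1 to 2 Å of your gap.

The sample is the other serious suspect. A little aggregate or reductase dimer can raise Rg while leaving the Guinier plot looking straight, and one batch concentration cannot exclude that. Check the Guinier residuals with qRg below 1.3, look for a long tail in P(r), and compare the molecular weight from the volume of correlation with that expected. An excess mass points to the sample, while the right mass with the wrong shape points to the model.

These complexes are also often weak and salt sensitive, so a one to one mixture may contain plenty of free protein. Dissociation alone would usually lower Rg, but it can spoil the fit. Confirm that your ratio was molar, and fit a mixture of complex and free components with OLIGOMER.

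If refitting doesn't solve it, measure each protein alone and the mixture at about 0.5, 1, 2 and 4 mg/ml, freshly gel filtered, with matched buffer and around 50 mM salt if they tolerate it. Compare successive frames for radiation damage. SEC-SAXS removes aggregates best, although the complex may separate on the column.

If clean data still disagree, try rigid-body fitting with SASREF or an ensemble with MultiFoXS, since these partners often sample several orientations. Favour solutions with the redox centres within about 14 Å for the active complex.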